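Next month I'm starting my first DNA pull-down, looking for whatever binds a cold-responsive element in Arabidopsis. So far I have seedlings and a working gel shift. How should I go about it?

Use a biotinylated version of your gel shift probe on magnetic streptavidin beads, and compare it with a mutant probe by quantitative mass spectrometry. First, find a few base changes that abolish competition in your gel shift, since that mutant is your key control.

- Chill the seedlings under the conditions that give your shift, and prepare nuclear extract, starting with roughly 10 to 20 g. Triton washes of the nuclei reduce chloroplast contamination. Confirm that each batch shifts.
- Load about 100 pmol of duplex onto 30 to 50 µl of beads.
- Preincubate about 500 µg of extract with 10 µg of poly(dI-dC) in your gel shift buffer, with protease and phosphatase inhibitors but no BSA. Add the beads and rotate for one to two hours at 4 °C.
- Wash three times with about 150 mM salt and 0.05% NP-40, then three times without detergent.
- Submit three or four independent replicates per probe for on-bead digestion and label-free analysis, speaking to the facility beforehand. Rank by enrichment, since some of your factor may also bind the mutant.

Run a small pilot first, testing the input, unbound fraction and a diluted high-salt eluate by gel shift. Activity should disappear from the extract and reappear strongly in the eluate only with the wild-type probe. If capture is poor, use less competitor or more beads.

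If the pilot works but background swamps your candidates, try putting the mutant-bead supernatant on fresh wild-type beads, and vice versa, then submit those second beads. This preclears both samples and depletes the factor from the control. Check that activity survives both incubations.

Add untreated seedlings if the shift changes with cold. If extract proves limiting, yeast one-hybrid screening is a good fallback.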